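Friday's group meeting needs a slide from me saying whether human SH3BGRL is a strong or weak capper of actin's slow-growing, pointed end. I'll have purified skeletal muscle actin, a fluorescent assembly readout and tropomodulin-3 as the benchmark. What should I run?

Most people would dilute filaments and compare how well each protein slows their shrinkage. That would mislead my audience. On this actin, SH3BGRL inhibits growth at doses on the order of 100 to 250 times lower than it needs against shrinkage, whereas tropomodulin-3 needs similar doses for both. The ranking actually reverses.

So I'll also add labeled monomers to filaments whose opposite, barbed ends are blocked, titrate each protein from low nanomolar upward, and compare initial slopes with untreated controls. My slide will show the half-maximal doses for growth and shrinkage separately.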